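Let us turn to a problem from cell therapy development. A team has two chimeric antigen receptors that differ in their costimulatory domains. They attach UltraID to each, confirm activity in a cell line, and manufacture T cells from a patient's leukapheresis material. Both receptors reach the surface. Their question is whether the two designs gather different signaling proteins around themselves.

You might reach for the familiar ten minutes in 50 micromolar biotin. But suppose neither receptor labels anything. Both pulldowns would contain the same background, and you could wrongly call the designs equivalent.

That is a real possibility, because a manufactured product consists of expanded primary T cells. Their own appetite for biotin may be responsible, though this remains a hypothesis.

So write down 500 micromolar and sixteen hours. That is where you begin. If you care about a particular phase after antigen contact, shorten it to about two hours. Use the normal growth medium, biotin included, because depriving the cells could disturb the very signaling you are comparing. Then wash, lyse and capture.

Will those conditions suit a synthetic receptor? You have to check, since they are far from optimized. Try the lower dose and both durations, against an inert fusion and cells given no extra biotin, and make sure the cells still function. Only when each receptor labels convincingly should you compare them.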